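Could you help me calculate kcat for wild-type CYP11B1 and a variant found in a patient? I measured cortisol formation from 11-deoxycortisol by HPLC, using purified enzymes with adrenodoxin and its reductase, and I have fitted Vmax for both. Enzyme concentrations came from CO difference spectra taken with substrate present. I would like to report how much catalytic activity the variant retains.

Remeasure the denominator before using kcat = Vmax/[E]. Your spectra counted only reduced enzyme, and substrate-bound CYP11B1 is incompletely reduced by dithionite. Missing half would double kcat. The real shortfall is unknown and may differ between your proteins, so it need not cancel in their ratio.

For each pure stock, dilute to about 1 µM, add 400 µM 11-deoxycorticosterone, and confirm a complete shift to around 392 nm. In a 1 cm cell, A393 × dilution / 0.096 gives the stock in µM without any reduction. This uses a generic coefficient and may include inactive heme.

Cross-check fresh portions with 5 mM Cymal-5 instead of steroid, followed by dithionite and CO. Inspect the absolute spectra for a peak near 448 nm with no leftover 392 nm band. Only then subtract the reduced baseline and apply (ΔA450 − ΔA490) × dilution / 0.091.

Cymal-5 permits full conversion of wild type, but evidence for variants is thin. If yours stays partly ferric or develops a 420 nm bump, use A393 for both proteins. Then recalculate kcat from your existing rates. Leave Cymal-5 out of future incubations, as it may occupy the active site.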